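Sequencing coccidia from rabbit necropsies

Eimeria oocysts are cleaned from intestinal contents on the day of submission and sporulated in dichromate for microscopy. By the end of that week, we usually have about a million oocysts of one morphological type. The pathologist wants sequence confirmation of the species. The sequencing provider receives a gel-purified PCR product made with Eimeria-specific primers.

1. Extract this week. Five weeks of room-temperature storage in dichromate is useful for shotgun libraries, where leftover host and bacterial DNA can take nearly every read. Here only a parasite amplicon is sequenced, so that competition does not arise.
2. Wash out the dichromate, which can inhibit PCR, then break the walls with 0.5 mm glass beads and purify the DNA.
3. Amplify alongside positive and no-template controls to reveal failure or carryover.
4. Sequence the purified band in both directions to confirm the base calls, and compare it with reference sequences.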